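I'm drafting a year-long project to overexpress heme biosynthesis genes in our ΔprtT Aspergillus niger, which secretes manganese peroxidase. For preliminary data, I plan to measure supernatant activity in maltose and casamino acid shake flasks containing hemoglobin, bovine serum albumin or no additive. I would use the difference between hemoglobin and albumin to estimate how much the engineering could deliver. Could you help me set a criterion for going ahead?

In this kind of culture, proteins containing no heme can raise activity as much as hemoglobin does, or more. Soy protein does so at 5 g/L and skim milk at 7.5 g/L. Albumin at 5 g/L reaches only about half of hemoglobin's activity, and a higher dose won't close the gap. Your subtraction could therefore promise a large return from heme engineering where a cheap ingredient would deliver the whole increase.

The substitution is established in one ΔprtT strain, and findings differ from lab to lab, with hemin helping some A. niger cultures. Base your proposal on this comparison in your own transformant.

1. Autoclave 50 g/L soy protein for 15 minutes at 121 °C, and dilute it tenfold into the cultures that need it.
2. Filter hemoglobin through a 0.2 μm membrane. Autoclaving it cuts the resulting activity by more than half.
3. Start three flasks for each of five conditions: base medium, 2.5 g/L hemoglobin, 5 g/L soy, 500 mg/L freshly prepared unautoclaved hemin, and both soy and hemin.
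4. Run the untransformed host in every condition, because the heme additives can register as peroxidase.
5. Measure on days two and four, deduct the corresponding host value, and calculate the gains over base medium.
6. Compare soy with hemoglobin first, and then soy plus hemin with soy alone.

These results will tell you what to feed the strain, but not why it works. In particular, hemin can fail through poor solubility or uptake, so don't write that a negative result proves heme is ample.

If soy keeps up with hemoglobin and hemin adds nothing, adopt soy and postpone the engineering. If hemin improves on soy, use both, and make that the baseline any engineered strain must justify its cost against. If soy falls behind, use the best supplement while you investigate heme supply directly. If everything is flat, redirect the proposal toward expression and secretion.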